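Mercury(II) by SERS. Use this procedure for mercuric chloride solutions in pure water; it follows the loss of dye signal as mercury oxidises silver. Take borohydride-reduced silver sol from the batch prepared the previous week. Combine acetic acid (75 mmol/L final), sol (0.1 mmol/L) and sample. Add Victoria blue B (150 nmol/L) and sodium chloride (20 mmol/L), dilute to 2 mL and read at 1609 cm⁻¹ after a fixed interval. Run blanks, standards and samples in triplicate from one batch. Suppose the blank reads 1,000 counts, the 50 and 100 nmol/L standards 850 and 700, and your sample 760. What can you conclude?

The standards lose 150 counts at 50 nmol/L and 300 at 100 nmol/L, giving a slope of 3 counts per nmol/L. The sample loses 240 counts and lies between them. Interpolation is valid provided that sample and standards differ only in mercury concentration.

One possible difference is chloride, which affects silver aggregation, dye adsorption and mercury speciation. Mercuric chloride at these levels contributes no more than about 200 nmol/L, against 20 mmol/L added deliberately. That is one part in 100,000, far too little to matter. The acetic acid likewise sets the same acidity in every tube, and pure water brings no competing oxidants, ligands or organic matter.

The age of the sol also deserves consideration. Storage can change its enhancement, and residual borohydride could reduce mercury before it reacts with the silver. Borohydride should have largely hydrolysed within a week, however, and would not persist in the acid. Any change in the particles is shared by blanks, standards and sample from the same batch, while the fixed reading interval matches the extent of aggregation. These effects should cancel, and the proportional response of the standards shows that the sol remains responsive. An error of 10 nmol/L would require a 30-count shift peculiar to the sample, and nothing in the procedure suggests a systematic shift of that kind.

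The sample therefore corresponds to about 80 nmol/L mercury(II), or roughly 16 µg/L as mercury, on the same concentration basis as the standards. If their values refer to the final 2 mL mixture, multiply by 2 mL divided by the sample volume to obtain the original concentration. If standards and sample were added as equal aliquots and the values refer to those aliquots, no correction is needed.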